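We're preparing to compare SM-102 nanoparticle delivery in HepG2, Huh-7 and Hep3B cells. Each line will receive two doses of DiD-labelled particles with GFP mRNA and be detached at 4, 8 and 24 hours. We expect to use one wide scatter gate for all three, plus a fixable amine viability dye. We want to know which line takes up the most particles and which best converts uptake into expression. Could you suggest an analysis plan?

Check each line with propidium iodide (PI)/Annexin V, and back-gate its DiD-positive, GFP-negative "live" cells onto scatter, before ranking anything.

Lipid nanoparticles, including SM-102 formulations, produce a low-forward-scatter population in several human cancer lines, with differing size and timing. In MC3-treated HeLa, these cells have damaged membranes, nearly normal uptake and practically no GFP at four hours. eFluor 450 misses about half, while PI/Annexin V labels them all. Should that hold for your lines and dye, the most easily damaged line could look like the worst at endosomal escape. Whether the GFP is never made or leaks out at harvest, you would need to count those cells separately.

1. Include untreated wells for every line and time. Compare scatter with treated wells, looking for lower forward scatter at similar side scatter.
2. Split each harvest, and stain one aliquot with your usual dye.
3. Suspend the other, unfixed, in 100 µL of binding buffer with 5 µg/mL PI and titrated Annexin V (1:200 is a reasonable start). Leave it for 15–30 minutes in the dark at room temperature, add 400 µL of buffer and acquire with no wash. If your colours overlap, do the stain comparison on parallel wells given unlabelled particles with non-fluorescent cargo.
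4. Compare the stained fractions, and see where the DiD-positive, GFP-negative, dye-negative events fall on scatter.
5. Wherever two populations appear, gate them individually for that line and record frequency, DiD and GFP for each.
6. Repeat at both doses and all three times. In HeLa, the low-scatter population declines after about six hours and is weakly green by 24, so a single harvest cannot stand in for the rest.

Retain your wide gate wherever there is no extra population and the stains match. Elsewhere, use stain-negative cells in the main population for a first ranking, and put each line's damaged fraction next to it.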